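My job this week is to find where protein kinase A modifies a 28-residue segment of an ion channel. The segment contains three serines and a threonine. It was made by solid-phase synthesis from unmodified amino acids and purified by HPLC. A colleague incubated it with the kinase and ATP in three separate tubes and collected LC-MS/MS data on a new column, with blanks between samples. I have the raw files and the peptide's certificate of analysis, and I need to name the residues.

Before I start, is there any reason to doubt where the phosphate came from? There would be with a substrate purified from bacteria. Such material can carry phosphate from the host or bring contaminating kinases along, and enriched digests may then show sporadic sites with no enzyme added. In that situation I would need replicated substrate-plus-ATP controls. How much background occurs differs between laboratories, so I would have to measure it for the batch.

This peptide, though, was assembled chemically from unmodified amino acids. It has never been inside a cell, and there are no host enzymes to accompany it. The new column and blanks cover carryover. I can go ahead with the ordinary analysis of the files I have.

1. I will confirm that the mass on the certificate matches the unmodified peptide and glance through the blanks, as I would for any run.
2. I will search all three files against the peptide, allowing variable phosphorylation of serine and threonine. Each phosphate adds 79.966 Da, so the precursor masses will tell me how many each molecule carries.
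3. I will inspect the fragment spectra for ions that distinguish neighbouring candidates. If they cannot separate two serines, I will report that position as ambiguous.
4. I will look for separate chromatographic peaks of the same mass, since these may be forms phosphorylated at different positions.
5. I will list the well-localised sites that recur across the three tubes and assign them to the kinase preparation.

The write-up should say that these residues are phosphorylated on this peptide in vitro. I will not rank them by raw intensity, because different phosphopeptides respond differently and a claim of preference needs occupancy measurements. Whether the intact channel is modified at the same positions in cells is a separate experiment. For the present question, no further reactions are needed, so I can start the search today.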